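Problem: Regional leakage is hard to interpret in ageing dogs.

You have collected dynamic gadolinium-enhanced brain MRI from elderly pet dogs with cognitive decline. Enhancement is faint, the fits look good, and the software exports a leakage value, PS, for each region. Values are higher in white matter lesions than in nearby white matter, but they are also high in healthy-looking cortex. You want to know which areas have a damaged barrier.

The healthy-looking cortex is the clue. Grey matter is rich in vessels, and the Patlak slope reflects permeability times vessel surface, so PS can be high without damage.

To address this, clear cerebrospinal fluid from the masks and export the intercept, plasma volume (vp), from each region-averaged curve. Plot PS against vp to confirm that the regions overlap and follow similar linear trends. In R, run `mmrm(PS ~ region + vp + us(region | dog), data = d)`, then repeat it with vp omitted. Report regional vp, its coefficient and both sets of contrasts with confidence intervals.

If the lesion excess persists, higher permeability is plausible but unproven. If it vanishes, do not declare the barrier intact. A lesion may contain sparse, widened vessels with plenty of plasma and little surface, so adjusting for vp can erase a true difference. Settling that requires an independent surface measurement.

Human findings conflict on whether vp rises or falls in lesions and their rims. Check both in your dogs before assuming either pattern.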